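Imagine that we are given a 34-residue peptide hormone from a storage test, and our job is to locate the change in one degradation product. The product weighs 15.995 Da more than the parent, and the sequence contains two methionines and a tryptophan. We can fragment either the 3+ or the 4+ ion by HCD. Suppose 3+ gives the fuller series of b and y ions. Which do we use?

Ordinarily we take the precursor with the best coverage, a habit that can fail when we are locating a D-residue. There, masses stay the same and only intensities can tell us anything. Liraglutide's 3+ ion, for instance, gives complete fragments yet misses central sites that 4+ reveals.

But our product has gained an oxygen. Every fragment that retains it is 15.995 Da heavier, so we simply need cleavages between the candidate residues. Coverage is exactly the right criterion today. Isolate 3+, follow both ion series, and place the oxidation where the shift begins.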